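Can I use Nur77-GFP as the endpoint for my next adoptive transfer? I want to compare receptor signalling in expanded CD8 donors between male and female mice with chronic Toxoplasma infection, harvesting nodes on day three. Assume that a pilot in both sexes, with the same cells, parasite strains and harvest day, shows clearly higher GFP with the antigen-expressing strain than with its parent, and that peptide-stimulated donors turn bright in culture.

Best answer: Yes. The worry with this reporter comes from a chronic mouse Toxoplasma infection in which expanded donors in nodes show similar GFP on day seven regardless of antigen, so that recognition has to be judged by dye dilution. The way to tell whether GFP is usable is to see whether it separates the two infections at your own harvest time, and the pilot you describe does exactly that. Keep the day-three harvest, compare each node type with the same nodes from parental-infected mice of the same sex, and use GFP as your endpoint.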